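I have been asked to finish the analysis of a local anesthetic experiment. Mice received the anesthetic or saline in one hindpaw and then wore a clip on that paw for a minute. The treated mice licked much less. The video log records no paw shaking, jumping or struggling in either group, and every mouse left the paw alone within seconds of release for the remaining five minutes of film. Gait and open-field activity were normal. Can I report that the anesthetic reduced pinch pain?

Less licking can mislead when a mouse hurts so much that it spends the minute shaking its paw, which probably leaves it little chance to lick. Such a mouse also tends to keep licking once the clip is off. Here, though, the log shows that no mouse shook and all of them settled promptly, so nothing took the place of licking. They moved normally, too, so they were able to lick. I will compare licking between the groups as planned and report the decrease as analgesia.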